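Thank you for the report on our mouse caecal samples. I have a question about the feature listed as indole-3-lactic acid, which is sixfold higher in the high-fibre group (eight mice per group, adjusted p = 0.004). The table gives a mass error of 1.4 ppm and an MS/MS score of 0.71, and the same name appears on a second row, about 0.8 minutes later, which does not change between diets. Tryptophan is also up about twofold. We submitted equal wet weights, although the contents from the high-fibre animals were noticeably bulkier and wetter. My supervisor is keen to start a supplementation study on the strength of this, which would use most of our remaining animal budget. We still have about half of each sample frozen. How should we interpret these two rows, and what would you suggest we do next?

Treat the changing row as a promising but tentative indole-3-lactic acid (ILA) identification, and confirm it before committing animals. Peaks 0.8 minutes apart are probably different compounds, so at most one is likely to be ILA. The other could be an isomer or an in-source fragment of a conjugate. The mass error supports only the formula, and a score of 0.71 doesn't distinguish isomers.

I'd suggest the following:

- Run an authentic standard alone and spiked into extract, comparing MS/MS spectra and seeing which peak grows. This inexpensive check settles which row, if either, is ILA.
- If it is the changing peak, quantify it in all sixteen samples using a portion of the frozen material, ideally with labelled ILA as internal standard. Measure tryptophan too.
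- Weigh and freeze-dry another portion to express results per dry mass, and per caecum if you recorded total contents.

Extra water would dilute the high-fibre samples, so it is unlikely to explain the increase. The tryptophan rise is biologically consistent but doesn't confirm the identity. Check also that the effect holds across cages, since cage mates aren't independent.

If the increase is confirmed, supplementation is a reasonable test of causation, with the measured concentrations guiding a small dosing pilot. If ILA is the unchanged peak, identify the changing one first.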